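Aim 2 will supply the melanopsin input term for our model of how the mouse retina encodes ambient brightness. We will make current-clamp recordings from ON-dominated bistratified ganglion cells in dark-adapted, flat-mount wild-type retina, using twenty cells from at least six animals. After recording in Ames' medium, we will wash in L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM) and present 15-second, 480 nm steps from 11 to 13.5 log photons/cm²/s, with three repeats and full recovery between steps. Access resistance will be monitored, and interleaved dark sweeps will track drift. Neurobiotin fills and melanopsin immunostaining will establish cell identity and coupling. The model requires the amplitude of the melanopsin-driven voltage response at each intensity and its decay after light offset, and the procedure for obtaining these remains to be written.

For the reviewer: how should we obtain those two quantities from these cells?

The 480 nm steps will excite rods and cones as well as melanopsin, so the voltage remaining in the drugs is a melanopsin response only if the outer retina has been silenced. Nothing in the proposal tests this. L-AP4 at 100 μM should hold the ON bipolar pathway shut, but DNQX is a competitive antagonist, and 40 μM may leave some transmission at the kainate receptors of OFF bipolar cells, although results on this differ between laboratories. Photoreceptor glutamate release rebounds when a bright step ends, which is just when the decay is to be measured. These cells have dendrites in the OFF layer, and their melanopsin response may be only a few millivolts, so a small leak could distort both quantities.

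Other concerns are better covered. Dark sweeps and access monitoring should reveal drift, and full recovery limits cumulative adaptation. Fills and immunostaining address identity and coupling, although they cannot show which pigment produced a voltage. Melanopsin signals arriving through gap junctions would still be melanopsin-driven, so I see no need for coupling blockers, which could themselves alter membrane properties.

It is tempting to separate the components by speed, treating everything slow as melanopsin. However, rods recover slowly from bright steps in a dark-adapted retina, so a lingering tail is not diagnostic. Subtracting the drug trace from the Ames' trace does not help either, since it describes what the drugs removed. I cannot tell whether a leak is present, but I am fairly sure that the present recordings could not exclude one.

I recommend running the identical protocol in melanopsin-null retina, identifying the same cell type by its morphology and its responses before the drugs, and matching baseline voltage between genotypes. If those cells are flat during and after the steps, take the wild-type amplitude as the baseline-subtracted mean over a fixed late window, and the decay as the time to half recovery after offset, summarizing by animal. If they respond, strengthen the blockade, for example with the kainate antagonist ACET, until they do not, and collect the wild-type measurements under that condition.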